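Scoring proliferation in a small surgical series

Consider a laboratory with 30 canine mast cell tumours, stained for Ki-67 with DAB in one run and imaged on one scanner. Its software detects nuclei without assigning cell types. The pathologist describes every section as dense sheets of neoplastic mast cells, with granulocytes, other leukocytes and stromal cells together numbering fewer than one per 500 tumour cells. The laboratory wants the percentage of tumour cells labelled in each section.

Before equating brown nuclei with labelled tumour cells, ask what else the software will count. In inflamed mast cell tumours, eosinophils and neutrophils often stain weakly and nonspecifically, and reactive stromal cells may label as well. These can inflate both the positive percentage and the positive density, which is the reason for favouring strongly stained nuclei per mm² in such material.

Here, non-tumour cells number fewer than one in 500. Even if all of them stained, they would shift the index by no more than about 0.2 percentage points. The ordinary labelling index is therefore appropriate, and it is obtained as follows.

1. Outline the entire tumour, omitting surrounding skin, adnexa, large vessels and damaged tissue.
2. Record that inflammation is negligible, so that readers know why all detected nuclei were treated as tumour nuclei.
3. Run nuclear detection, and check that touching nuclei are separated and single nuclei are not split.
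4. Measure mean DAB in the middle of each nucleus to limit signal from its surroundings.
5. Choose one threshold that separates real nuclear staining from background, using the run's controls and unlabelled tumour nuclei. Apply it to all 30 sections, accepting weak, moderate and strong labelling alike.
6. Calculate the index as 100 × positive nuclei ÷ all detected nuclei.
7. Review the overlays, and compare a selection of fields with counts made by eye.

Counting only the darkest nuclei would be a disadvantage in this series. It would discard paler tumour cells that are truly proliferating while removing almost no false positives.

Report the result as a whole-section percentage, together with the threshold and the number of nuclei counted. Prognostic cutoffs developed for manual hotspot counts should not be attached to it, because those counts deliberately sample the most active parts of a tumour.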